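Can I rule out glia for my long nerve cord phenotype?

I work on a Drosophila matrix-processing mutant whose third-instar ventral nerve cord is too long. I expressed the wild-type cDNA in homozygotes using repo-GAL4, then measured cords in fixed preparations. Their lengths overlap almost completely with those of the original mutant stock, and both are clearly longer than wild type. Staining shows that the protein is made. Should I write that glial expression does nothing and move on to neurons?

Writing that now could turn a substantial rescue into a reported failure. Your groups differ by the driver as well as the cDNA, and repo-GAL4 is a lethal insertion in repo, a gene required for glial differentiation. One copy can make an already long mutant cord nearly half again as long. Evidence for that is thin and may not extend to your mutant, so check your own stocks.

Collect homozygous mutants with one repo-GAL4 copy and no cDNA (D) alongside rescue larvae (R) and plain mutants (M). Use the same driver chromosome and reporter in D and R. Exclude Tubby larvae, whose short bodies reduce cord elongation.

For the group means, R − M = (D − M) − (D − R). Your overlap says only that the driver's effect and the rescue are about equal, and both could be large. Estimate rescue as D − R with a confidence interval. If D and M agree within a narrow interval, your original baseline was adequate. Until you have D, report simply that normal length was not restored.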